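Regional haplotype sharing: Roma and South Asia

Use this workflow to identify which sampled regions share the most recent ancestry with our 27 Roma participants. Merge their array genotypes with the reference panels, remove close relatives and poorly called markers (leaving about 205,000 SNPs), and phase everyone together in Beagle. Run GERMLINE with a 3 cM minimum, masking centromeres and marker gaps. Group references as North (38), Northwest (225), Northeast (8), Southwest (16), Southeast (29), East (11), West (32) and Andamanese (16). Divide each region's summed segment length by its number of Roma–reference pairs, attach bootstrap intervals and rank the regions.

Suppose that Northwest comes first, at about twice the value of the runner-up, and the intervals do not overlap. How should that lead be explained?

I picture a stretch of chromosome leaving South Asia in a Roma ancestor while another copy stays behind. Each meiosis may cut either copy. After roughly 40 generations on each side, their shared stretches average about 1.25 cM, and around a tenth exceed 3 cM. After 150 generations, only about one in ten thousand does. A segment that reaches GERMLINE intact, carrying roughly 175 SNPs, therefore mostly records the period I care about.

Does it get an advantage from having 225 Northwest people to match? It has more chances of finding a partner, but dividing by pairs removes exactly that advantage. Small panels give noisier means, without being systematically lower. The segment could also be broken by a switch error in Beagle, and better represented haplotypes are phased more accurately. However, detection would need to be about twice as efficient in the Northwest to erase this lead. With joint phasing and many haplotypes common across regions, I expect a smaller effect. Rephasing with the Northwest reduced to about 30 people would measure it.

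My segment might instead have joined the Roma in Europe and match a Northwest chromosome because that region has more West Eurasian ancestry. But most of that connection is thousands of years old, so recombination has generally cut those matches well below 3 cM. Some short false matches will survive, though they are unlikely to supply half the Northwest total.

I would explain the lead as greater recent shared ancestry between these Roma and the sampled Northwest populations, consistent with an origin in northwestern South Asia. Unequal sample sizes are not a good explanation for it. The bootstrap should resample individuals, since pairs are not independent, and the claim should stay at the level of sampled regions, because it cannot pinpoint a homeland or exclude an unsampled, closer population.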